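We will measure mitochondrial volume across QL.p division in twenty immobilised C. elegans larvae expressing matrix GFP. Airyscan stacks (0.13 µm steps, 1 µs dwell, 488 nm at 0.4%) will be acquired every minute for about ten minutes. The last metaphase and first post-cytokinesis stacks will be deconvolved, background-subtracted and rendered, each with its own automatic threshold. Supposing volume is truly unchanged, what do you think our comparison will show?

Let's ask what each step does besides its intended job, starting with the light. It bleaches GFP, so with a fixed threshold we could lose edge voxels and see false shrinkage. But we are taking only about ten stacks at low power and short dwell, so bleaching should be modest. Each stack also gets its own threshold, which falls along with the signal. Uniform dimming of, say, 10 to 20% should leave the outlines almost unchanged. We would need dim mitochondria to approach the noise before losing much volume.

Next come the immobilisation, pad and coverslip. These can compress a larva or restrict oxygen, and azide, if used, would directly poison its mitochondria. With ordinary gentle mounting, though, ten minutes is short, and completion of division argues against severe stress. Matrix GFP is already folded and fluorescent, and it would take substantial acidification to quench it enough to defeat the adaptive threshold.

Finally, we have the optics and rendering. Thin mitochondria look thicker than they are, even after deconvolution, so absolute volumes will be inflated. Both stacks come from the same cell at nearly the same depth, so most of that inflation cancels. Fission or movement can alter it somewhat, but a large systematic shift would require a marked change in tubule width or packing.

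We should therefore find that the summed volume in the two daughters is close to the metaphase volume, with ratios scattered around 1 and no substantial systematic loss. The unequal daughters need not receive equal shares.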